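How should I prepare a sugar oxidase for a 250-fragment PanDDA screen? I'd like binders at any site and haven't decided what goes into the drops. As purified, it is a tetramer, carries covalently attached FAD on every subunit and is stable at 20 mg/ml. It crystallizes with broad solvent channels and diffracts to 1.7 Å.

People usually worry about fragments getting into the lattice, but your broad channels should admit them.

With a method that reports anything atypical, I first look for background variation, which can generate more calls than true binding does. Cofactor enzymes invite this when crystallized empty. Their unanchored loops differ between crystals and bury ligands under false events, and the usual cure is saturating cofactor.

That problem requires vacant cofactor sites, however, and you have none. Every subunit has its FAD bonded in place, where soaking cannot wash it out, so extra flavin would have nothing to fill.

Crystallize the enzyme as purified, leaving out substrates and inhibitors so that their pockets stay available. Then soak the fragments and run PanDDA as usual.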